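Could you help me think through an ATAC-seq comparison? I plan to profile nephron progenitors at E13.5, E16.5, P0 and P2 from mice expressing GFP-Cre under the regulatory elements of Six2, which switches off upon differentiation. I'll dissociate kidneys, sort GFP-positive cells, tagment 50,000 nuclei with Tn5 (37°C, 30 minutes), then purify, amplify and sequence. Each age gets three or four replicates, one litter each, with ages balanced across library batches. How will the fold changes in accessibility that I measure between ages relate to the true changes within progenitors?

Your sort reads GFP protein, which outlasts Six2 transcription. GFP typically has a half-life of roughly a day, comparable to the time progenitors take to form pretubular aggregates and renal vesicles, so early differentiating cells will still be green. A constant admixture would mostly dampen differences, but yours will vary with age, because around P2 the remaining progenitors are entering their final wave of differentiation.

Your fold changes will therefore combine changes within progenitors with changes in composition, making older progenitors look more primed to differentiate than they are. For illustration, if committed cells rose from 5% to 20% of the sort, a peak open only in those cells could rise up to fourfold, while a progenitor-specific peak would fall by about 16%, with no change in the progenitors themselves. Replication and batch balancing won't remove this bias.

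Gate on the brightest cells, and stain a sorted aliquot from each age for SIX2, LEF1 and JAG1 to measure the carryover. Single-nucleus ATAC-seq, at least at E13.5 and P2, would let you compare uncommitted progenitors directly.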